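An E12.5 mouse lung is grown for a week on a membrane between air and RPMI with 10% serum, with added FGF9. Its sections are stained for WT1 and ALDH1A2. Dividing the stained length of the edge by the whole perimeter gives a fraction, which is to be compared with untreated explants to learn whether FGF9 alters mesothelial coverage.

Ignoring misplaced signal, the stained fraction equals true coverage multiplied by the proportion of mesothelium that stains. It measures coverage only when that proportion approaches one. Culture can disrupt both markers even without treatment, leaving the proportion unknown on every surface. Missing signal therefore cannot establish missing cells. Likewise, KDR can fail while EMCN still reveals vessels, and ACTA2, TAGLN and POSTN remain recognizable.

Since evidence is limited, test untreated week-old explants against uncultured E14.5 lung. Without reproducible outlines in those explants, omit the fraction and call the mesothelium unassessable.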